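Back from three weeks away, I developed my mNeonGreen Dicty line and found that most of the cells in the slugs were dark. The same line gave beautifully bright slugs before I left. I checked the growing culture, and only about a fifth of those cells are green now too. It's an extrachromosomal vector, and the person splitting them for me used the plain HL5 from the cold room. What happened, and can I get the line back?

Your cells almost certainly lost the plasmid during three weeks without selection, since extrachromosomal vectors are inherited unevenly. You can very likely get the line back.

- Thawing an early stock is cleanest. Add the drug after a day's recovery.
- Otherwise, reselect this culture at your original dose, typically 10 to 20 µg/ml G418 or 25 to 50 µg/ml hygromycin, depending on the vector. Keep it in dishes and change the medium every two or three days. The green fifth should take over in one to two weeks.
- If it stays patchy, sort the green cells or retransform.

Check that the slugs are bright again, then freeze several vials. Keep selection on until starvation, and leave a labeled bottle of medium with drug next time you're away.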